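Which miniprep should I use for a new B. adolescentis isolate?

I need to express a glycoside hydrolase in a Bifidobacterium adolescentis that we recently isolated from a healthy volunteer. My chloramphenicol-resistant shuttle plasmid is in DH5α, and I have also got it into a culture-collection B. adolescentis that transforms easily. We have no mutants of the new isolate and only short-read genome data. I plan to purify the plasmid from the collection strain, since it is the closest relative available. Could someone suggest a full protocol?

Best answer: Change the source to dam⁻ dcm⁻ E. coli. Sharing a species name does not mean sharing restriction–modification systems, so don't count on even partial protection from the collection strain. Its methylation may leave your isolate's restriction sites exposed, and the plasmid can do worse than unmethylated DNA. Enzymes that attack methylated DNA are the suspected reason, although the size and frequency of this penalty are unsettled.

1. Verify the construct from DH5α, retransform it into the dam⁻ dcm⁻ host, and purify it there. DH5α adds methylation of its own.
2. Grow your isolate anaerobically in MRS with cysteine and 0.2 M sucrose to an OD600 of 0.3–0.4.
3. Chill the cells, wash twice in cold 10% glycerol, and concentrate them 75-fold.
4. Keep 100 µL on ice with 0.5–1.5 µg of plasmid for 15 minutes.
5. Pulse for about 5 ms in a 1 mm cuvette. Begin at 1.5 kV and tune it for your isolate.
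6. Add 0.9 mL of broth and recover anaerobically for 2.5 hours at 37°C.
7. Select anaerobically for two to three days on 10 µg/mL chloramphenicol, provided that this stops untransformed cells.

If you still want to try the collection strain, test equal amounts of both preps in triplicate on one batch of your isolate, with a no-DNA control. Calculate efficiency as colonies / (µg of DNA × fraction plated). Switch only if that donor beats the unmethylated prep.

Should yields stay too low, check that the replicon suits your isolate. Then consider removing recognition sites from the plasmid, or making a matched donor by putting early stop codons in the isolate's endonuclease genes. Target enzymes whose sites occur in your plasmid, and preserve the methyltransferase and specificity genes. Use 250 ng of plasmid from that donor to transform the wild type. Gains of a hundredfold or more are possible, though the evidence covers few strains.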